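A measurement that responds to two things can credit one with the other's work. Lung cell lines grown in air, for instance, cover themselves with liquid of different depths. Nanoparticles possibly take longer to cross a deep layer, so the cells beneath may be unfairly labelled slow transporters.

Memory tests have a similar weakness. Calling a near copy of a studied picture "new" earns credit for spotting the change, but people say the same when they fail to recall the original. Forgettable pictures can thus appear well discriminated.

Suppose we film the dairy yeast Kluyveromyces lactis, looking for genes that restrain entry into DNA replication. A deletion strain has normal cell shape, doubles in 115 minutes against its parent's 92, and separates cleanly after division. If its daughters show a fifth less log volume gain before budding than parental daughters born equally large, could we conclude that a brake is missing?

Here too there are two routes to one reading, and the groups differ in the unwanted one. Growth rate is the counterpart of liquid depth or forgetting. Log gain equals specific growth rate times the wait before budding, and this mutant grows a fifth more slowly. That alone could explain the result, with every brake intact.

Whether it does depends on whether slow cells compensate by waiting. In baker's yeast doubling in 86–124 minutes, they hardly do: daughters of equal birth size spend about equally long in this phase, called G1, and slower ones bud smaller. For the dairy yeast, that is only a suspicion. Grow the parent on carbon sources spanning both growth rates, and plot G1 duration against birth size. If the curves coincide, compare the strains on G1 minutes at matched birth size, with at least 100 daughters each, and propose a missing brake only if the mutant's wait is shorter.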